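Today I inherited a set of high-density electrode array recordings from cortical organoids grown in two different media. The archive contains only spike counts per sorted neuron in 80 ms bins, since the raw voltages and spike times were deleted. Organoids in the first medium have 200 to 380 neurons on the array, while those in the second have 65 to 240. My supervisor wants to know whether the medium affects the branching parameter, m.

The usual approach is to feed every neuron into multistep regression, but its tolerance of subsampling assumes that spikes go missing at random. My electrodes follow fixed cells, and the archive sums them into slow bins, just as calcium imaging does. That can underestimate m, severely below around 100 neurons, making the second medium look further from criticality. Bins of a few milliseconds might have limited the problem, but I cannot recover them.

For each stationary recording, I will draw many random neuron subsets at several sizes. For each subset, I will regress summed counts A(t+k) on A(t) and fit the slopes to b·m^k over common lags. Plotting m against size will show where it levels off.

Without looking at the media labels, I will select one count on that plateau and average repeated draws per organoid. My starting guess of 125 rests on a single model. Organoids with fewer neurons get excluded and tallied by medium, since very small matched samples remain unequally biased when true m differs. The estimates are probably lower bounds, and matching is unproven, so any difference must survive other counts.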